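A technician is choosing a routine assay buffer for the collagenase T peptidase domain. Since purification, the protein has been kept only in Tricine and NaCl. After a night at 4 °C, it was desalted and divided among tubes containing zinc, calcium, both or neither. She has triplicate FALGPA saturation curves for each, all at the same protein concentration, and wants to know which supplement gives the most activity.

Each curve arises from v = Vmax[S]/(Km + [S]), where Vmax is the turnover number multiplied by the concentration of working enzyme. Total protein is equal across tubes, so it cancels from the ratio

Gain = Vmax(supplemented)/Vmax(unsupplemented).

This ratio can mislead about metal requirements when a pretreatment prevents reactivation. Overnight 1,10-phenanthroline does that to this domain, leaving partial activity that responds to neither metal nor the pair, whereas EDTA-treated enzyme recovers with zinc plus calcium. Findings vary among labs, so anyone using those chelators should check recovery against a supplemented mock.

This protein, however, has only been in buffer and salt. It has had no such treatment, and the ordinary comparison answers the question.

Fit each curve, calculate the three gains with their uncertainties, and repeat on another day. Choose the supplement with the highest reproducible Vmax, or the simpler one if two are indistinguishable. An increase is plausible because some metal can be lost during purification. If none appears, these supplements offer this batch no measurable benefit.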